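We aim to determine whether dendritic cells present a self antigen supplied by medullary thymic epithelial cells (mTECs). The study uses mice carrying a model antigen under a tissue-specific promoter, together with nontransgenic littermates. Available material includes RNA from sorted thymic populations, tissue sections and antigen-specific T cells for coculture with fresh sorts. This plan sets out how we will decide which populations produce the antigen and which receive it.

Restriction will be measured in our own line, because neither the promoter nor tolerance in chimeras predicts which cells contain transgene RNA. Ordinary qPCR finds Ova only in mature mTECs in RIP-OVAhi thymus, but in multiple antigen-presenting subsets, including dendritic cells, in RIP-mOVA. Standard cDNA can represent both strands, so antisense RNA could make an entire population look like a producer.

1. We will reserve RNA from every sample, then survey mature and immature mTECs, cortical epithelium, B cells, macrophages and all dendritic subsets, including plasmacytoid cells, by ordinary qPCR. Only matching nontransgenic cells will count as negative controls. If signal is confined to mature mTECs, we will skip steps 2 to 4.

2. We will assess carryover by calculating 2^(−ΔΔCt) for the transgene and an epithelial marker. ΔCt is target Ct minus reference gene Ct, and ΔΔCt subtracts the mature mTEC value. Transgene levels far above the marker argue against contamination.

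3. We will resolve the strands even if sorts are pure, RNA is DNase-treated and no-RT wells are clean, since none of these excludes antisense. Separate reverse transcriptions will receive the reverse primer (sense), the forward primer (antisense) or enzyme without primer (background). Substantial background will prompt a switch to tagged primers.

4. Standard curves will provide sense copies (S) and antisense copies (A) above background. We will tabulate S for every population and S/(S+A) wherever either strand is detected.

5. We will check the assignments by in situ hybridization for sense RNA with epithelial and dendritic markers.

6. We will conclude that transfer occurred only where cells without sense transcript stimulate specific T cells without added peptide. Sense-positive or unresolved populations will be reported as ambiguous.

The antisense explanation is unproven, true dendritic expression remains possible, and the strand assay requires validation here. If ambiguity persists, RIP-OVAhi offers a cleaner test, although its antigen is secreted rather than membrane-bound.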